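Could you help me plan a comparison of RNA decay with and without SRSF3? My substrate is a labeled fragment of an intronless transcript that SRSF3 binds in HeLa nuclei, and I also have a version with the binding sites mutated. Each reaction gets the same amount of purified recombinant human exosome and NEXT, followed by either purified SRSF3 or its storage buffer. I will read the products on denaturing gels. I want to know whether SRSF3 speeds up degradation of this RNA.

A straightforward time course will answer this. When SRSF3 is removed from HeLa cells by knockdown, the NEXT proteins RBM7, ZCCHC8 and MTR4 fall with it, so slower decay may reflect missing machinery. You pipette the same machinery into every tube, so leaving out SRSF3 cannot reduce its supply. You can interpret the comparison in the normal way.

1. Make one master mix containing exosome, NEXT and reaction buffer with ATP and magnesium. In a pilot, find an enzyme concentration at which the substrate disappears gradually over your sampling period.

2. Set up the normal and mutant RNAs, each with SRSF3 or an equal volume of storage buffer. Use a few SRSF3 concentrations, because a large excess may coat the RNA nonspecifically.

3. Include RNA alone and RNA with SRSF3 but no exosome. These tubes reveal background breakdown and nuclease contamination in your protein preparation.

4. Allow the same binding time in all tubes, then start the reactions with the master mix. Remove equal aliquots at 0, 2, 5, 10, 20 and 40 minutes into a denaturing stop solution containing EDTA.

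5. Run the gels and quantify the full-length band within the linear range of your imager. Divide each value by the value at time zero.

6. If the curves are approximately exponential, fit the fraction remaining to exp(-kt). Otherwise, compare initial rates. Repeat the experiment independently at least three times.

7. For each RNA, divide the rate with SRSF3 by the rate with buffer, and report that ratio with its uncertainty.

If SRSF3 accelerates decay of the normal RNA, has less effect on the mutant, and degrades nothing by itself, conclude that it directly stimulates degradation through those sites in your reconstituted system.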